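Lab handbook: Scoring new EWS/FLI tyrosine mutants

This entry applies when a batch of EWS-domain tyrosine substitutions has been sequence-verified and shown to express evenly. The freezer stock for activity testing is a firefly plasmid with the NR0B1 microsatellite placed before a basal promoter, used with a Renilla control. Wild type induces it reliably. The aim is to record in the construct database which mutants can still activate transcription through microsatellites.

The stock plasmid lacks the repeat's native surroundings, so it can understate a mutant's activity.

1. Also clone about 1.6 kb of NR0B1 promoter, including repeat and start site, before promoterless firefly, because seemingly dead mutants can match wild type there.
2. Run every mutant on both, because following only hits loses such mutants.
3. Record "inactive in these assays" only when both signals resemble an EWS-domain deletion. One positive means context-dependent.
4. Check representatives by depletion and rescue, because endogenous activity may be partial and evidence on this discrepancy is thin.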